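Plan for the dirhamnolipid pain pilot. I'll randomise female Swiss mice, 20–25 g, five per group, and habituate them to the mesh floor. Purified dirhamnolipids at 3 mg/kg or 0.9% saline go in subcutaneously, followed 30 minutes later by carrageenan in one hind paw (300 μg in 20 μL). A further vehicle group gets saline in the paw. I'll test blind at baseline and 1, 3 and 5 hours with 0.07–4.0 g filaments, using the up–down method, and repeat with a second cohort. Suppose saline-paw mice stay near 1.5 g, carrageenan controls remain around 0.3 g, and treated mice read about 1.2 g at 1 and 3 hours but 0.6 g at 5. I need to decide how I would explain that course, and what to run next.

Carrageenan inflammation sensitises the paw for many hours, and the up–down method estimates the force giving 50% withdrawal. Since controls stay at 0.3 g, the late fall in treated mice points to a fading drug effect.

Could a surfactant simply dull sensation or movement? Each mouse gets only 60–75 μg, injected away from the paw. Spread through the body, that is roughly 5 μM at most, too dilute for general detergent action on nerve or muscle. Withdrawal at 1.2 g, close to normal, also fits preserved responsiveness, so general impairment is an unlikely explanation.

I would report a transient reduction in inflammatory allodynia, with about 75% of the threshold drop prevented at 1 and 3 hours and 25% at 5 hours, on the gram scale. Clearance while inflammation persists is the simplest explanation, although these readings do not establish it.

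Next I'll compare 0.3, 1 and 3 mg/kg, and add a group redosed at 3 hours. Sustained relief at 5 hours would support declining exposure. Paw thickness, myeloperoxidase, TNF-α and IL-1β will show whether reduced inflammation accompanies the relief.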